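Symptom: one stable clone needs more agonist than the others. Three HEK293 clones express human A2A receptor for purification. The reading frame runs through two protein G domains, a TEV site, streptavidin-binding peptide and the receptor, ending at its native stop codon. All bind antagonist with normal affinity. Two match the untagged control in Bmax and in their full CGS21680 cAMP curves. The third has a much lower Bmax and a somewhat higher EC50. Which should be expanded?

Likely cause: the third clone has fewer receptors. With less receptor reserve, a larger fraction must be occupied to produce the same amount of cAMP, so the curve moves to the right.

Normal antagonist binding with weak agonist potency can also indicate tag interference. That arises when this bulky cassette is attached to the A2A cytoplasmic tail, where it costs roughly twentyfold in potency, probably by impairing Gs coupling. Such a defect persists across clones at matched expression. Here the cassette precedes the receptor and the tail is native, so there is no reason to redesign the construct.

Action: select clones as usual. Confirm that EC50(tagged)/EC50(untagged) is close to one for the two expression-matched lines and that their maxima agree with the control. Expand either and freeze the other as a reserve. Solubilise membranes in dodecyl maltoside, capture on IgG, release with TEV, recapture on streptavidin and elute with biotin. Process untransfected cells alongside. Check surface expression too, because even a good line yields some immature, chaperone-bound receptor.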